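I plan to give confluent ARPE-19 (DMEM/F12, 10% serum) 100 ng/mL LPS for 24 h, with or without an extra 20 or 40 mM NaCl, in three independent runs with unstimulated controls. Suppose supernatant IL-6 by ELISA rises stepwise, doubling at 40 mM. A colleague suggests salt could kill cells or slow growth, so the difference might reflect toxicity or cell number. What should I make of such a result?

Let's write the measurement as cell number times average release per cell, divided by medium volume. We are comparing wells with the same LPS, serum and incubation time, so we need to ask which other differences fail to cancel.

Cell number comes first. To explain a doubling, the salted wells would need about twice as many cells. We start with confluent monolayers that grow little in 24 hours, and our colleague's mechanism would leave fewer cells in the salted wells. If that happened, we would be underestimating the increase per cell.

Could dying cells spill IL-6 instead? These cells make and export IL-6 without holding a large store, so lysis is unlikely to match a whole day's secretion. Damaged cells could release signals such as IL-1α that stimulate their neighbours, but we would expect that to require appreciable injury. An extra 40 mM NaCl adds roughly 75 to 80 mOsm/kg, about a quarter above normal, which confluent ARPE-19 should largely tolerate for a day. A look at the monolayers and an LDH measurement would be a simple check.

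What about the comparison with the ELISA standards? Shared serum effects should largely cancel between wells, while the salt difference does not. However, 40 mM is far too small a change to plausibly double antibody capture, especially after sample dilution, and the sample is washed away before colour develops.

We should read the stepwise rise as a real, dose-dependent increase in IL-6 secretion from LPS-treated cells, with toxicity or cell number unlikely to explain it. We can describe it as an effect of added NaCl. Calling it sodium-specific would require an osmotically matched control such as mannitol, and calling it synergy with LPS would require comparison with the same salt doses without LPS.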